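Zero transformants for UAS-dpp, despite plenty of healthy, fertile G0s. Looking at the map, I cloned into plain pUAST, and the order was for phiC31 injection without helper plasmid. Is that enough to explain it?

Yes, that explains it completely. Plain pUAST is a P element vector with no attB site, so phiC31 integrase has nothing to recombine with the landing site, and without helper there was no transposase to act on the P ends. Healthy, fertile G0s with no transformants are just what you would expect, and there is no point screening more of their progeny.

You have three ways forward:

- I would move the insert into pUASTattB. The cloning sites are largely shared, so it is usually a simple subclone. Sequence the whole plasmid, send a clean midiprep at the concentration the service requests, and order 200 to 250 embryos of an attP2 or attP40 strain with germline integrase. This gives you a known location and suits comparisons between constructs.
- To avoid cloning, have the existing plasmid injected into w1118 with a transposase helper, again about 200 to 300 embryos. Insertions will be random, so map, balance and test three to five independent lines. The spread of expression levels can be useful with something as potent as Dpp.
- If you only need wild-type Dpp overexpression, order an established UAS-dpp stock from Bloomington. It will be cheaper and save you two to three months.

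Before reordering, check that the tube you sent matches the map, and that the recipient has a white mutant background with no white marker at the landing site, so you can score mini-white. It is also worth telling the service what happened, as they may have enough DNA left for a P element injection.

Nothing here suggests Dpp toxicity, so I wouldn't redesign the insert. If the corrected injection gives heavy G0 losses compared with other constructs, an FRT-flanked stop cassette ahead of the ORF would be the fallback. When you have lines, cross them to a wing driver such as nubbin-Gal4 and look for disc overgrowth and expanded phospho-Mad, starting at 18°C if you need adults.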